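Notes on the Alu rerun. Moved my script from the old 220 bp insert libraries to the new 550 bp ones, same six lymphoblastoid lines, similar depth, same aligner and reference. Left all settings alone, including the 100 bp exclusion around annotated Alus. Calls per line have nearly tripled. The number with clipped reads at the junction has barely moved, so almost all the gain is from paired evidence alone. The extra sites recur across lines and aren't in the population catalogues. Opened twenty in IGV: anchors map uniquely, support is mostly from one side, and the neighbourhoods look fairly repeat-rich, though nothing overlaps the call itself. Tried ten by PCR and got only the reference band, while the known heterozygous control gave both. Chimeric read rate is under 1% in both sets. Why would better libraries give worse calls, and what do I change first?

My exclusion zone is probably too narrow now. With 550 bp inserts, anchors hundreds of bases from a reference Alu can have mates inside it that look discordant or mismap to another copy, giving recurrent, one-sided calls without junction reads.

1. I'll first plot the distance from each call to the nearest reference Alu. The extras should cluster at about 100 to 600 bp, with anchors pointing towards it.
2. If so, I'll widen the exclusion for pair-only calls to about one fragment length, starting at the mean insert size plus three standard deviations, probably 700 to 900 bp. That masks a lot of genome, so I'll keep the 100 bp zone for calls with uniquely anchored clipped reads and a target site duplication, which don't depend on insert size.
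3. If not, I'll check whether my discordance cutoff still assumes 220 bp inserts.

Either way, pair-only calls will need two fragments on each side, and if false calls persist I'll require a clipped read too. The ten PCR failures should vanish while the heterozygous control survives.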